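In serial femtosecond crystallography with a cubic phase made from the cold-tolerant lipid EROCOC17+4, cooling the injector from 20 to 4 °C gives more hits and more indexed frames, although a smaller share of hits is indexed. Staying warm can therefore cost nearly half the indexed patterns for the same beamtime. The cold stream is wider, tends to form lumps under the pulses and breaks off less often. Its longer beam path likely explains some of the gain, but much may instead come from the stream staying in the beam, where lumps may be hit repeatedly.

1. Grow crystals at 20 °C in a matrix that resists crystallizing at 4 °C. A 9:1 (w/w) mixture of EROCOC17+4 and cholesterol is workable, though not shown to inject better than alternatives. Growth may need more PEG than in monoolein.

2. Insulate the injector and hold it at 4 °C. Use a 75 µm nozzle, a flow of 0.24 µL/min, 30 Hz pulses and room-temperature helium sheath gas, allowing about 25 µL of sample. Expect irregular flow with the beam on.

3. Watch the lipid scattering. A diffuse band near 4.6 Å indicates fluid chains, though it does not prove a cubic phase. If sharp lipid rings appear, return to 20 °C.

4. Budget beamtime by merged data. Per collected frame, expect nearly twice the indexed patterns but only about a third more reflection measurements, at the same resolution.

5. Inspect unindexed hits. Multiple crystals per shot are the likely, but unconfirmed, reason for their larger share. If overlapping lattices dominate, try multi-lattice indexing before diluting.

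In another system, confirm that matrix and crystals tolerate 4 °C, then run short blocks at 20, 4 and 20 °C from one loading at fixed settings, letting each temperature settle. Discard consecutive patterns that repeat an orientation. Compare indexed yields, then merging statistics at equal beamtime. Collect cold if merged data beat both warm blocks by more than those differ, and otherwise stay warm. If the warm blocks disagree widely, reload and repeat. This shows whether cooling helps, but not why.

The gain is known for 5–10 µm A2A receptor crystals with the matrix and settings above. It isn't established for other crystals, lipids, nozzles or pulse conditions, or for vacuum injection or synchrotrons. With plain monoolein at atmospheric pressure, stay near 20 °C, because it can crystallize below about 17 °C. For vacuum injection, keep doping monoolein with 7.9 or 9.7 MAG. If hit rates are well above 63% and overlaps cannot be indexed, dilute. If your system matches this one and warm hit rates are about 20% or lower, collect at 4 °C.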